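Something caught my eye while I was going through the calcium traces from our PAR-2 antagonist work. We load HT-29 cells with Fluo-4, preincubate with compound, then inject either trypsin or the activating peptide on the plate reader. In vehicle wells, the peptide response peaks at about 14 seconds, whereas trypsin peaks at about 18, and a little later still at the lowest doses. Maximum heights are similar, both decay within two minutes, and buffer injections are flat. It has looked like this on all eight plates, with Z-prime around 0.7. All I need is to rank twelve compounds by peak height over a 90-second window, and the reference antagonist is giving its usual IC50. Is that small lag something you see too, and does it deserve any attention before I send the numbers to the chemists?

That lag is expected, and it need not hold up your numbers. The peptide binds PAR-2 directly, whereas trypsin must first cleave the receptor to expose its tethered ligand, which takes longer at lower enzyme concentrations.

Both peaks fall comfortably inside your 90-second window, so a four-second offset will not affect a ranking based on each well's maximum. Flat buffer injections, a Z-prime around 0.7 and the usual reference IC50 all point to a healthy assay. Rank the compounds separately for each agonist against its own vehicle controls, and send the results to the chemists.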